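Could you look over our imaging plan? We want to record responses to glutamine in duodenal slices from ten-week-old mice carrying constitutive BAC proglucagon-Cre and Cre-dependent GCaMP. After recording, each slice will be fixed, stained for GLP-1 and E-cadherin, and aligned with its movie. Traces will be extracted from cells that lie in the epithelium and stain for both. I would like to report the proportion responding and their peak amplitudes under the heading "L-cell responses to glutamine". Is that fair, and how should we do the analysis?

Yes, that heading is right for the cells you will analyse.

Trouble arises with this driver when fluorescence alone is taken to identify an L cell. In adult mouse small intestine, it also labels GLP-1-negative mesenchymal cells in the villus core. Someone drawing regions around every GCaMP-positive cell could therefore mix stromal traces with L-cell traces. Your traces come only from cells confirmed as epithelial and GLP-1-positive. The labelled stromal cells fail both criteria, so an ordinary calcium analysis will serve.

1. Record a stable baseline, apply glutamine and wash it out. Include a vehicle application with the same timing, so that you can recognise changes caused by switching solutions.

2. Correct the movies for movement, then align them with the stained images as planned. Outline the cells that meet your criteria, preferably without looking at their responses, and drop any that you cannot match between the two images.

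3. Extract each cell's mean fluorescence over time and subtract background. Calculate ΔF/F0 = (F − F0)/F0, where F0 is that cell's mean fluorescence before the stimulus.

4. Set your definition of a response before comparing conditions, and apply it equally to the glutamine and vehicle periods. Measure the peak over the same length of time in each.

5. Divide the number of responding cells by the number of confirmed L cells analysed. State whether your amplitude summary covers all of those cells or just the responders.

6. Summarise by mouse, or use a model that groups cells within mice, because cells from one animal are not independent replicates.

Put the inclusion criteria in your methods so that readers can see how identity was established. Your conclusion concerns individually identified cells, and it needs neither extra stromal stains nor a second driver. Go ahead with the recordings and call the traces L-cell responses.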